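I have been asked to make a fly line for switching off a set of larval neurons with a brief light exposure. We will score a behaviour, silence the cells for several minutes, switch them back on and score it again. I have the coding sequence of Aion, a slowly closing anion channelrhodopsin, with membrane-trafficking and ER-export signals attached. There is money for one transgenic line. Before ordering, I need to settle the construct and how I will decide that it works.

My instinct is to use 20×UAS, but those added signals already deliver more of the channel to the surface, so I need less expression. Strong expression on top of efficient trafficking can impair behaviour before I switch on any light. That would spoil my first measurement and leave less response to suppress.

I will therefore use the 5×UAS vector pUAST-attB at attP2, and omit Syn21 as a precaution. If a second line becomes affordable, it will be 20×UAS at the same site. I will not count on Kv2.1 soma targeting, whose benefit in mammalian neurons need not carry over to larvae.

My first test needs no activating light. I will compare dark-reared, retinal-fed larvae with both parental controls and with siblings raised without retinal. A drop in response under blue light cannot replace this test, because an impaired line can show that too. If the baseline is off, I will exclude light leaks and then lower expression. I will go stronger only if the baseline is normal and silencing is inadequate.

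Next I will silence with 460 nm at 0.08 mW/cm² for 30 seconds. Dim light is enough because slowly closing channels accumulate in the open state. The open fraction then falls roughly as exp(−t/τ), with τ near 15 minutes, but I must measure how long the behavioural effect lasts. Separate groups will be tested immediately, at 15 minutes and at 60. Another group will get 595 nm at 7 mW/cm² straight after the blue light.

I will accept the line if it matches controls beforehand, responds clearly less throughout my interval and recovers after that reset. Some residual response is expected.

The evidence for the dark defect is limited to one opsin in one circuit, and its cause is unknown. My own baseline test will have to tell me whether 5×UAS suits these cells.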